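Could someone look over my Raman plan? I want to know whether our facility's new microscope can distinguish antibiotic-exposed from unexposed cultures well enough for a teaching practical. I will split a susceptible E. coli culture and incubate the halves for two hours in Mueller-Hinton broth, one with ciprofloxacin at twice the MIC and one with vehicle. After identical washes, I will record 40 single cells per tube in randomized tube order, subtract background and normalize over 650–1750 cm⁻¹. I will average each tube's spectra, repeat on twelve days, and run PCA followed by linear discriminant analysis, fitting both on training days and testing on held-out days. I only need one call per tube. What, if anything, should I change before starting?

The goal is one exposed or unexposed call per tube, so I am asking what could separate these spectra besides the cells' response. The microscope collects scattering and fluorescence from everything in the focal volume, including the cell, its substrate and any leftover liquid. After normalization, the classifier sees their relative contributions.

Ciprofloxacin has bands in this window, but twice the MIC for a susceptible strain is typically only tens of nanograms per millilitre. Even allowing for uptake, I wouldn't expect ordinary Raman to detect it in washed cells. Broth residue can fluoresce, but both halves share the broth and washes, and the vehicle is matched.

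Two hours of exposure should produce elongated cells with altered proportions of nucleic acid and protein. Filaments may fill the focus differently, changing the balance of cell and substrate signal, while the controls will have grown denser. Those effects would complicate a claim about a specific drug mechanism. Here they are consequences of exposure, so they legitimately help make the call.

Could the difference be hidden? Individual cells will respond unevenly, but averaging forty should suppress that variation, and nobody needs a call per cell. Instrument drift and differences between cultures could be larger than the treatment effect. However, each day supplies both classes, tube order is randomized, and testing on unseen days will reveal whether the distinction survives.

That leaves overfitting. There are only 24 averaged spectra, which limits how many principal components the discriminant can support, but fitting both steps on training days means an overfitted model should show up as poor test performance. Averaging by tube also avoids treating cells as independent replicates. The accuracy estimate will be coarse, yet adequate for deciding whether a practical usually works.

I would start with the design unchanged. My only precaution is to fix a small number of components beforehand, say three, so that the held-out results never influence that choice. I am confident the plan gives a fair answer to your question, and reasonably hopeful, though less certain, that the new microscope will call most tubes correctly.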